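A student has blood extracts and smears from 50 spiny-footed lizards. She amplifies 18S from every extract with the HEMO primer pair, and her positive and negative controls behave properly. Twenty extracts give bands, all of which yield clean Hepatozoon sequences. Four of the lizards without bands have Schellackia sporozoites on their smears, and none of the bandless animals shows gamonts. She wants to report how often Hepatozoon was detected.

1. Which primers produced the results, and why check that first?

She used the hemogregarine-specific HEMO pair, so she can score the results as they stand. Trouble arises with HepF300/HepR900, which were designed for Hepatozoon but favor eimeriorinids such as Schellackia in mixed infections. A clean Schellackia trace from that pair leaves Hepatozoon unknown until a specific PCR, melt-curve qPCR or gamont-positive smear resolves it. Her assay does not set up that competition.

2. How should she record the four lizards with sporozoites?

She should record "Schellackia present, Hepatozoon not detected." Each already has a negative result from the very test that would be used to resolve a doubtful case. Finding Schellackia on their slides gives her no reason to retest them or place them in an undetermined category.

3. What figure should she report?

She should divide positives by animals tested, giving 20/50, or 40%, and call this prevalence detected by conventional PCR. As with any such screen, very light infections may fall below the detection limit.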